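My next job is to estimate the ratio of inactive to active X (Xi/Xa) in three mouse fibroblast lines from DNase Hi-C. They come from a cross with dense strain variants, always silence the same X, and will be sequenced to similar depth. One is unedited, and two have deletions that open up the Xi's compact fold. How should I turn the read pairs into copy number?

The obvious fear is that I can't tell the Xs apart, but dense variants take care of that. What gives me pause is comparing amounts across samples that differ in another property to which the assay responds. That property can lift the score and be mistaken for the thing I want. I remember that in super-resolution imaging, a more plentiful protein can seem better colocalised with a marker, probably just because its image is less noisy.

For me, the hidden input is probably folding. If I count everything, the deletion clones may seem to have gained an Xi in some cells. Cis pairs, within one chromosome, are known to carry that excess, and it can be greater after editing, so I can't rely on dividing by the unedited line.

I'll use only trans pairs, between chromosomes, leaving out those joining the two Xs. After deduplicating and requiring mapping quality of 30 or more at both ends, I'll assign each end by its own variants. Then I'll divide Xi/Xa by the same strain ratio summed over autosomes, excluding outliers, and judge it against their spread.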